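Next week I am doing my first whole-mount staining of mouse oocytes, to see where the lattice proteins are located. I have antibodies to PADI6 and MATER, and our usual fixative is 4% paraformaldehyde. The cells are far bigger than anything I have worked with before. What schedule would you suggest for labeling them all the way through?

Fix, permeabilize, and stain on the same day, allowing just one hour at room temperature for each antibody step. Their size makes overnight incubation tempting, but after paraformaldehyde it can leave these proteins in a misleading cortical ring. Simply parking the cells in buffer overnight beforehand does this too, so pause only after the primary.

Results are mixed between labs, so try a delayed batch alongside your prompt one. If edge brightness divided by interior brightness goes up with waiting, the ring is an artifact. Verify any remaining enrichment in sections.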